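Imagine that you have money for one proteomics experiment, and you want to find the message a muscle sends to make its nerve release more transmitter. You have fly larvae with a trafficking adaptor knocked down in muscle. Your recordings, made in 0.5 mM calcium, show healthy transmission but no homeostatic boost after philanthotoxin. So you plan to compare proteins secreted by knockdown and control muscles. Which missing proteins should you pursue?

Think about what produces that boost on your screen. Receptor block has to induce a change, and the terminal has to express it in whatever bath you supplied. Your bath held about a third of the calcium we consider physiological. Some synapses show no boost there, yet compensate when calcium is higher. Yes, that can happen when you touched only the muscle and baseline looked fine. You could spend your budget hunting a message that never went missing.

So go back to the rig. Bring calcium to 1.5 mM, keep magnesium where it was, and clamp the muscle with two electrodes, since large voltage responses don't add linearly. Test both genotypes with and without the blocker. Divide average evoked current by average miniature current. If the minis drop by half, does that number double?

Now pull the two stages apart. Incubate with the blocker at 0.3 mM, move to 1.5 mM, and record at once, because induction is fast. If compensation is complete, the message probably went out, and your project should ask why expression needs extra calcium.

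Will your line recover? We know of recovery in just one pathway, and we don't know its mechanism. Other mutants stay blocked, so find out before ordering the proteomics.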